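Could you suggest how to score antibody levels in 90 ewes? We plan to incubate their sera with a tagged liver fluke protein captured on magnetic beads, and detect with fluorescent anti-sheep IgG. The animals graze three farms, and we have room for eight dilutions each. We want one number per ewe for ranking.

You will be reducing curves from different individuals to one number, without knowing that they rise equally high. Any summary measured against a curve's own maximum loses its height: shrink the curve a hundredfold, and the midpoint stays put.

Each ewe supplies her own antibody mixture, so the customary EC50 could promote animals with low curves over those with tall ones. For sheep this is only a suspicion. In one bead format, however, plasma plateaus differ by orders of magnitude, for unknown reasons, and EC50 tracks antibody level poorly.

Run eight fourfold dilutions from 1/25, with antigen-free beads in every well, and overlay the curves without rescaling. If they share a plateau, EC50 is reasonable. If heights differ widely, subtract the empty-bead signal and take the area under each curve over the same log-dilution range. Check that ranking against an independent quantitative assay by Spearman correlation.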